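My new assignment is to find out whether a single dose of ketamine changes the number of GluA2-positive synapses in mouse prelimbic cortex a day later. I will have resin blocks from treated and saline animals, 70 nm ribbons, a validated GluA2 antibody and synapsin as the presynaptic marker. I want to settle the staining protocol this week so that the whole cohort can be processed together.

The usual move is to dilute until colocalization deteriorates and then step back, but that warning may never arrive. With some validated glutamate receptor antibodies in mouse cortex, the fraction of puncta beside the presynaptic marker just wanders, by up to about 15 points, from 1:25 to around 1:3000. Meanwhile, detected synapse density drops about two- to eightfold, probably because sparse labeling skips real synapses. Density is the very thing I am comparing.

I will use a saline block to try 1:25, 1:125, 1:625 and no primary, with synapsin staining and analysis settings unchanged. For each, I will record synapses per cubic micrometre and the fraction, then rescore with synapsin displaced a few micrometres to estimate chance pairing. I cannot simply assume 1:125 is enough, since it can already cost nearly half the detections.

I want a fraction well above chance and a nearly empty no-primary count. Given those, only a fraction gain beyond the 15-point wander would justify losing detections. Otherwise, both groups get the weakest dilution that keeps the density.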